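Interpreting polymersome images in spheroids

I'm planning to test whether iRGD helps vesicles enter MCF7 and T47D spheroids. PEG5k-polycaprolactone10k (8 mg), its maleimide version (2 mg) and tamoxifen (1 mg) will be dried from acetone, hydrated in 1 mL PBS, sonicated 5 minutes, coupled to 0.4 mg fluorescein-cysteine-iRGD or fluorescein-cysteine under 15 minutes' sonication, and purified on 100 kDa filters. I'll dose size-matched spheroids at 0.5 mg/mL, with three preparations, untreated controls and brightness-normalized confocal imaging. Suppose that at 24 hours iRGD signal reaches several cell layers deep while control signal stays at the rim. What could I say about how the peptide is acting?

Penetration depends on particle size and shape, so it is worth asking whether coupling iRGD could alter either enough to explain the difference. The peptide adds roughly 1 kDa to a 15 kDa polymer, on at most a fifth of the chains, at the outer end of the PEG. Vesicle structure is set mainly by the polycaprolactone membrane and the processing, and both groups share the same polymer blend, sonication and coupling chemistry. Turning rim-bound particles into penetrating ones by geometry alone would take a substantial shrinkage or reshaping, which this small surface addition is unlikely to cause.

Brightness normalization accounts for labelling differences, and matched spheroids make the depths comparable. The known route for iRGD is binding to αv integrins, followed by cleavage that exposes a CendR motif, which engages neuropilin-1 and triggers uptake and transport through tissue.

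You could say that iRGD promotes vesicle penetration into these spheroids, consistent with integrin binding and neuropilin-1-mediated transport, with the receptor steps inferred from its known biology.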